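Having something to eat is not the same as having everything needed.

Erwinia bacteria mixed into yeast paste drive fly larvae away when the paste sits on nutrient agar, but not on plain agar. Yeast alone probably cannot restart the metabolism that produces their repellent.

Mouse pups separated from their mothers and weaned early grow poorly on recovery gel but almost normally on wet chow. What resembles an effect of separation is possibly malnutrition. Both outcomes depend on overlooked provisions.

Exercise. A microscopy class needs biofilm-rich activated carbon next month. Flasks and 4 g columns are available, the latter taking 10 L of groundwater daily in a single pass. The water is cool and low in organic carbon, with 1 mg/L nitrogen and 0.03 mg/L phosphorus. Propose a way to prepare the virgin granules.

Solution. Any adsorbed food needs supporting minerals. Sugar in a flask of this water resembles the gel or bare yeast, so growth would be poor and complete LB would seem essential.

Flow, however, acts as the nutrient agar, so add up what it brings. Over eight days, each gram receives 20 L, hence 20 mg nitrogen and 0.6 mg phosphorus. A load of 24 mg sucrose per gram needs only about 1.2 and 0.26 mg. Thus supplied, this well-retained sugar can produce several times LB's biofilm. Adsorb that dose for 24 hours, rinse, and start the columns about eight days before class, because the peak passes.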